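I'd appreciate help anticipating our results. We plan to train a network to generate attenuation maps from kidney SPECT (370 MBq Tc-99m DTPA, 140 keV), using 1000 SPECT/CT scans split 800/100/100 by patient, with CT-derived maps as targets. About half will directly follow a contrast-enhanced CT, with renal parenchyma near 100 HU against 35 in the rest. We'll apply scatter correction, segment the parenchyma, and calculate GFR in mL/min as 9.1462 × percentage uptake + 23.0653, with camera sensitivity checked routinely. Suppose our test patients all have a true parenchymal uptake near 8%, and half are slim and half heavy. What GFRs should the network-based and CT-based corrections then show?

Your equation gives 9.1462 × 8 + 23.0653, or about 96 mL/min. Only 73 of that depends on uptake, so each 1% relative error in corrected counts moves GFR by about 0.7 mL/min.

The contrast deserves a check, because the usual conversion from HU to attenuation assumes mixtures of water and bone. Iodine attenuates much more strongly at CT energies than at 140 keV, so enhanced kidneys get slightly excessive coefficients, and the network may learn an intermediate value. However, 65 extra HU adds only roughly 0.005 per cm to a coefficient near 0.15, and some of that is real attenuation. Over 2 to 3 cm of kidney, the error is around 1%, or about 1 mL/min. A 10 mL/min shift would need an error more than ten times larger.

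Body size has more leverage, since missing a centimetre of tissue all round would cost roughly 10 mL/min. A network that drew an average body for everyone would overestimate slim patients and underestimate heavy ones. But DTPA in blood and soft tissue, together with scattered photons, outlines the body, and 800 training scans should teach that relationship. Provided both builds are represented and the torso is not truncated, I would expect little systematic bias.

You should therefore see about 96 mL/min with both corrections, in slim and heavy patients alike. Individual network and CT values will probably differ by a few mL/min, somewhat more in heavy patients, with contrast contributing only about 1 mL/min.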